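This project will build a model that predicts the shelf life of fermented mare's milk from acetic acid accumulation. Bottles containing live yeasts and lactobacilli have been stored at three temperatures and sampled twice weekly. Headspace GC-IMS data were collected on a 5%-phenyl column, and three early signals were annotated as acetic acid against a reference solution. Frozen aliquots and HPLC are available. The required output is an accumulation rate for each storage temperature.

Signal identity will be settled before rates are fitted. Dairy samples can hold roughly 700 mg/L of acetic acid without an IMS response, while ethyl acetate and diacetyl can occupy its three positions. The model could therefore describe aroma formation by mistake. Because this overlap varies between laboratories, it will be tested locally.

1. We will map acetic acid, ethyl acetate, diacetyl and ethanol individually, including the ethanol tail.

2. As the deciding control, we will measure a similar milk with little yeast activity whose acid content by HPLC equals or exceeds that of our samples.

3. If that control lacks the signals, rates will come from HPLC. Only signals matching our ethyl acetate or diacetyl standards will be tentatively reassigned, with overlaps recorded.

4. Any GC-MS confirmation will include m/z 43 and 45, the acid's strongest ions.

5. If diacetyl overlaps the acid, we will use a polar column or test drift tube temperatures from 60 to 140 °C, within hardware limits. Since heat adds noise, we will adopt the lowest temperature that separates them, possibly near 120 °C, and then recheck every standard and an ethanol-rich aliquot.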